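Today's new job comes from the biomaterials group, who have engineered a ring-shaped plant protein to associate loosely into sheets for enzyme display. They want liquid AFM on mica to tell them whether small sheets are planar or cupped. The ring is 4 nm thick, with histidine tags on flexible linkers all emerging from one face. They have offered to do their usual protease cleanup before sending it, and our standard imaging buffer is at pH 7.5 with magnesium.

A quick run could have me reporting "planar" for a sheet that the mica had flattened. Without its tags the protein might not stick, and driving it down with magnesium and a heavier load could suppress the cupping they are asking about.

So I will ask for it uncleaved. I want those linkers holding the sheet just off the negative surface, which means giving the histidines some charge. I will replace our buffer with one at pH 6.5, omit divalent cations and apply 50–100 ng. Should the mica remain empty, my first move is pH 6.0.

Once separate islands form, I will profile them against the exposed mica. Heights around 5 nm would be consistent with tethering. Rims rising much less than 4 nm above the centers would argue against a second layer, and cupping in lone islands would argue against crowding.

I am borrowing this approach from bacterial shell proteins, and it may not transfer. I will request a version with a short lysine tag to see whether the shape holds.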